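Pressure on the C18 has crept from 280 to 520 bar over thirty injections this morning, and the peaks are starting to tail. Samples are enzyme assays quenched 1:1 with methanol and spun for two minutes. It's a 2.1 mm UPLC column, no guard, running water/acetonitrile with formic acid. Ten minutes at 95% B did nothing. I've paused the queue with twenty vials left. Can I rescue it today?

Probably. This looks like precipitated protein on the inlet frit, which acetonitrile won't clear. First disconnect the column. If system pressure stays high, check the injector and tubing.

Otherwise, reverse it if the manufacturer allows, and flush to waste at 0.1 mL/min and 40 to 50 °C. Give it 20 minutes each of 5% acetonitrile, 50% isopropanol and 90% isopropanol, all with 0.1% formic acid, watching the pressure. If reversal is forbidden, wash forwards. Re-equilibrate and inject a standard. Resume if pressure is near 280 bar and peaks recover, and otherwise swap columns.

Meanwhile, bring the remaining samples to three parts methanol per part assay, chill 20 minutes, spin 15 minutes at full speed and transfer the supernatants. Keep injections to 1 or 2 µL, and fit a guard or inline filter.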